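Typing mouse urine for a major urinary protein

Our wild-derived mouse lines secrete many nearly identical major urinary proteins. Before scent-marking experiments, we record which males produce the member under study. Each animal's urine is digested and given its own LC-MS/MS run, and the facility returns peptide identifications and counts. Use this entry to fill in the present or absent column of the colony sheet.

1. Include a known negative, because mice lacking the gene can still yield several "unique" peptides.
2. Calculate each animal's coverage of the residues ever seen in member-exclusive peptides, since shared sequence cannot distinguish relatives.
3. Plot coverage against those peptides' mean count, because real protein gives strong signal throughout. Score strong, nearly complete samples present, faint, patchy ones probably absent, and others unresolved.
4. In mixed tandem mass tag batches, compare intensities with same-batch negatives instead, because absent proteins can appear almost fully covered.
5. Confirm representative calls independently, since error rates are unknown.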